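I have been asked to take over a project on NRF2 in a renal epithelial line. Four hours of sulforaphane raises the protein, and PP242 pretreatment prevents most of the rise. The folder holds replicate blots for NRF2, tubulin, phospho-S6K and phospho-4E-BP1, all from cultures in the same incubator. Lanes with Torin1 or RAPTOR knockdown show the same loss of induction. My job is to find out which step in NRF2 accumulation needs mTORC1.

Is the premise sound? I would doubt it if PP242 were the only evidence. In HEK293T cells that compound can stop NRF2 induction while Torin1, rapamycin and starvation leave it intact, which suggests an off-target action. That evidence is limited and labs differ, so each line needs its own check.

Here the check is already on the blots. A chemically distinct inhibitor and a genetic perturbation both reproduce the block, and a peculiarity of PP242 cannot explain lanes that never received it. I can accept mTORC1 involvement in these cells and proceed to mechanism.

I will block degradation with 2 μM MLN4924 for four hours, with and without Torin1, and include matching wells without MLN4924. For each pair, I will subtract the tubulin-normalized NRF2 signal without MLN4924 from the signal with it, then compare those gains across replicates. Normal accumulation under Torin1 would argue against reduced synthesis and send me toward stabilization by sulforaphane. A smaller gain would make synthesis the next thing to examine, starting with NRF2 mRNA and its translation.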